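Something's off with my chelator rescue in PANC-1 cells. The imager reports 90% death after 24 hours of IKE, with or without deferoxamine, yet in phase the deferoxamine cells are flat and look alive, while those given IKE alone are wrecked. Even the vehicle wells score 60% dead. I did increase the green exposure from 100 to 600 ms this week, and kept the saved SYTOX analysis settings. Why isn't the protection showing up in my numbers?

The longer exposure is almost certainly making your saved threshold count live cells as dead. At six times the exposure, faint background staining and autofluorescence can cross the old cutoff, which would explain both the 60% in vehicle and the missing rescue.

Overlay the SYTOX mask on phase in a vehicle well and a deferoxamine well. If flat, intact cells are being marked, plot nuclear green intensity per cell and move the threshold between the dim vehicle population and the bright, dead IKE population. Apply that one setting to the whole plate. Healthy vehicle wells should fall to roughly 5 to 10%, and saturated dead nuclei are still countable provided they remain distinct.

If the populations overlap or glare spills onto neighbours, you'll need images at 100 ms. Reimage if the plate is still near its endpoint, or repeat with a well lysed in 0.1% Triton X-100 as your dead reference. Save the exposure and analysis settings together afterwards.

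Should the deferoxamine wells still score high once vehicle looks right, check that the total cell count includes the flat cells. Compare absolute live and dead counts too, because deferoxamine slows proliferation and dead cells can float away. Meanwhile, hand-counting about 200 cells per condition will give you a usable estimate of the rescue.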